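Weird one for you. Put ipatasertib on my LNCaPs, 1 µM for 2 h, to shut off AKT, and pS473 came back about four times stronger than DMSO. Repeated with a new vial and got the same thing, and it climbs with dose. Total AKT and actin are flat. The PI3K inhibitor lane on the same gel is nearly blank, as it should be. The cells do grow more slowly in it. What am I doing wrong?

You're doing nothing wrong, as this is what ipatasertib normally does. It is ATP-competitive and holds AKT in a conformation that shields Ser473 and Thr308 from phosphatases, so the kinase accumulates heavily phosphorylated but inhibited. Relief of negative feedback can add to the rise. Your PI3K inhibitor blanks the band because it prevents the membrane recruitment needed for phosphorylation.

To show that AKT is off, blot the lysates you already have for downstream targets.

- Phospho-PRAS40 Thr246 is the best first choice and should fall clearly at 1 µM, relative to total PRAS40.
- Phospho-GSK3β Ser9 or phospho-FOXO1/3a Thr24/Thr32 makes a good second readout, though other kinases can leave some GSK3β signal.
- Phospho-S6 shows whether inhibition reaches mTORC1, but is less direct.

Run your dose series, and you should see substrate phosphorylation fall as pS473 climbs. That is better evidence of target inhibition than slower growth alone. If you need an AKT inhibitor that lowers pS473, use an allosteric one such as MK-2206 at 1 µM for two hours, which also gives you an independent compound for checking the growth effect.

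Take care with washouts, because the hyperphosphorylated AKT can signal again once the drug leaves. Keep ipatasertib on until harvest, rinse quickly in ice-cold PBS and lyse straight away.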